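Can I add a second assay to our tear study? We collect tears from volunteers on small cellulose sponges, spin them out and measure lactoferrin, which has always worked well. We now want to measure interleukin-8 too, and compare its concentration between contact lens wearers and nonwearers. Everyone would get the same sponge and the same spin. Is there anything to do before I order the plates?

Check the sponge for interleukin-8 first. An absorbent can release one protein and retain another, so good lactoferrin results tell you little, and identical handling could leave everyone reading low.

Collect tears by capillary and split each sample among candidate sponges and a control without absorbent. Spin them identically and assay both proteins, keeping matched aliquots on one plate. Calculate percentage recovery as 100 × sponge concentration / control concentration. For each protein, choose a material with high, consistent recovery across weak and strong samples. Share one sponge only if it passes for both.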